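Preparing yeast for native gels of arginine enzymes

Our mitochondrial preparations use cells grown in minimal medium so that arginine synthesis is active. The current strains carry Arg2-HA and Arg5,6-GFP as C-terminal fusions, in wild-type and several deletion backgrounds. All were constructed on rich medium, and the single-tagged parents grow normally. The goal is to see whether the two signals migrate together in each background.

Test whether each double-tagged strain grows without arginine before starting a preparation. These proteins can each tolerate a C-terminal tag yet produce an auxotroph when both carry one. In otherwise wild-type cells, assume that requirement until it is disproved.

1. Collect the untagged strain, both singles and the double in every background. Results do not transfer between genotypes: SAM5 deletion can relieve this pair's defect while making tagged Arg7 with tagged Arg5,6 fail.
2. Include pairs that look structurally safe. Arg5,6 is cut into a kinase and a reductase, and its tag should miss the kinase that binds Arg2. The combination can fail regardless.
3. Wash the cells to remove carried-over nutrients. Spot tenfold dilutions from about OD 0.5 on rich medium, minimal medium, and minimal medium containing 1 mM arginine.
4. Look for failure of the double alone on minimal medium. Rescue by arginine places the defect in that pathway. If only a complete amino acid mixture rescues it, omit each amino acid in turn, then check that the required ones suffice together.
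5. Grow a small liquid minimal culture and calculate doublings as log2(final OD / starting OD). Redilute into fresh medium and confirm that growth continues, because reserves might carry an auxotroph through one or two doublings.
6. Repeat with independent isolates, or check that the defect segregates with both tags in a cross. This guards against an unrelated mutation acquired during transformation.
7. If the pair fails, run single-tagged preparations in adjacent lanes, or move or replace a tag and retest. Supplementation restores yield, but the defect remains, and arginine represses and inhibits its own synthesis.

The evidence is limited to plate growth in one prototrophic background, and disruption of a larger assembly is an inference. Many double-tagged complexes work normally, so let these tests decide for your own tags and linkers.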